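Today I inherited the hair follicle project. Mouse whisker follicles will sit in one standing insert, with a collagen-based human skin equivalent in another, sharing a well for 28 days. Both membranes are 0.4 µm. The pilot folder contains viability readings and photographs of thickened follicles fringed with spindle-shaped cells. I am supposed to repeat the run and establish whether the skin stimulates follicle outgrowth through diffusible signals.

First I need to know whose cells make up that fringe. I would like to trust the membranes, but fibroblasts from a collagen tissue can turn up in the next insert by about three weeks and bury specimens in cells and matrix. The evidence is only qualitative, and other labs' results are mixed, so I have to look in our own wells.

Shape and collagen I won't help, since native outgrowth shares both. Viability won't either, because a covered follicle can stay healthy. Species will. I'll photograph the follicles before rinsing, then stain them, fringe included, for human nuclei. Skin equivalent will be my positive control and unexposed follicles my negative.

I'll also inspect floors and insert walls weekly and pair some skin with empty inserts. Cells there would prove crossover, although a clean blank wouldn't clear my follicles.

Then I'll report the fraction of affected wells, analyze with and without them, and try filtered conditioned medium. Without verified separation, I can only say that co-culture helped and contact was not excluded.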